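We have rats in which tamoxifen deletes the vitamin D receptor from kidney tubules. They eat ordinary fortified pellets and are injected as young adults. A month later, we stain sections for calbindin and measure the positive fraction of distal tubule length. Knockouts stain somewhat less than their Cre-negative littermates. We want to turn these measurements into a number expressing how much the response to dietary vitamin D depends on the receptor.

Start with what produces the stain. Approximate the signal as S = B + L + I, where B is expression without vitamin D, L is what remains from induction before deletion, and I is induction afterward. The quantity we want is 1 − I(knockout)/I(control).

Comparing raw signals puts B and L into both halves of that ratio. Because the pellets acted while the receptor was intact, a knockout can stain well even when its I is zero. L may last for weeks, so waiting cannot be trusted to remove it.

Instead, prevent L from forming. Rear both genotypes without vitamin D or UVB light, supporting calcium balance and monitoring health. Give tamoxifen, verify deletion, and only then restore the vitamin, leaving some rats of each genotype depleted. Those rats give B, while refed rats give B + I. Therefore:

Dependence = 1 − (refed knockout − depleted knockout)/(refed control − depleted control).

This derivation assumes that withdrawal lowers calbindin and that refeeding restores normal control staining, so test both first. The result describes induction, and maintenance may follow different rules.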